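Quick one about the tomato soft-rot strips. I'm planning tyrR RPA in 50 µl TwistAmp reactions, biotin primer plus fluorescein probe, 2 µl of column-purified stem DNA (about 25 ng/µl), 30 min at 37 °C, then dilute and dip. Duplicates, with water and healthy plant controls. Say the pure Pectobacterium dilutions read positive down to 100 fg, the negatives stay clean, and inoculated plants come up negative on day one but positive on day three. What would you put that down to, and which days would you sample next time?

Let's start with what reaches the tube. A Pectobacterium genome weighs roughly 5 fg, so 100 fg is about 20 copies. If we elute in 50–100 µl and use 2 µl, we need roughly 500–1,000 bacteria in the extracted piece, and more after losses. An early, localized infection could easily fall short.

The stem extract also brings things the pure standards lack. Host DNA can tie up recombinase, but we add only about 50 ng, and serious interference generally takes several hundred nanograms or more. Phenolics, wash ethanol and column salts could inhibit too, but purification and a 25-fold dilution should leave little, and the day-three positives argue against a general block. These effects might shift the limit modestly, which we can check by spiking 100 fg into healthy extract. The labels and strips are evidently working, given the standards and clean negatives.

So we'd put this down to bacteria multiplying and spreading, from below the detection limit in the sampled tissue on day one to above it by day three. Next time we'd sample days 0, 1, 2 and 3, adding 36 and 60 hours if we want finer timing, always at the same distance from the inoculation site. Day two is the most useful addition.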